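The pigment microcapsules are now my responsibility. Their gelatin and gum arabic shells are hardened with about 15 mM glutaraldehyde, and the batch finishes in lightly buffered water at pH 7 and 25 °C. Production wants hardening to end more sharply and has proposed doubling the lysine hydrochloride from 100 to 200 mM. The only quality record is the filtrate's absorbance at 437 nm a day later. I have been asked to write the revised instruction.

I should try lowering the dose to 50 mM for 30 minutes, followed by washing, and let a time course confirm the choice. Doubling the lysine also doubles its chloride, and the additional salt may make quenching slower. Our day-old readings would look fine either way.

Using filtrate free of capsules and pigment, I'll run replicates of 20, 50, 100, 150 and 200 mM from a neutralized stock, keeping an eye on pH. To see whether salt causes any lag, I'll also spike 50 mM with 150 mM NaCl.

The schedule is a baseline-corrected 437 nm reading every five minutes until minute 30, another at an hour, and a last at 24 hours. Each gets divided by the final absorbance shared among the strong doses. The best fraction within our hardening allowance sets the instruction.

Even 50 mM probably leaves a quarter or so unconverted at half an hour. That starting point rests on sparse, indirect color evidence, so I'll verify stable shell stiffness and test for leftover aldehyde before signing off.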